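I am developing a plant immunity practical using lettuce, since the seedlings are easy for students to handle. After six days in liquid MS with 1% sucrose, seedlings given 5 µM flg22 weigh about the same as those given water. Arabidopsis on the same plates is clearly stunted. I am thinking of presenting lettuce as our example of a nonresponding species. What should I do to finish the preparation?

Labelling lettuce a nonresponder now could mistake a medium effect for a species trait. Sucrose can mask flg22 growth inhibition in poppy while Arabidopsis still responds, so your control only verifies the peptide. Whether lettuce behaves similarly needs testing. Cross 0% and 1% sucrose with water and 5 µM flg22, using at least eight seedlings each and identical MS strength and medium replacement. Weigh after five to seven days, compare each treated group with its own mock, and repeat. Teach with whichever medium gives healthy controls and reproducible inhibition.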